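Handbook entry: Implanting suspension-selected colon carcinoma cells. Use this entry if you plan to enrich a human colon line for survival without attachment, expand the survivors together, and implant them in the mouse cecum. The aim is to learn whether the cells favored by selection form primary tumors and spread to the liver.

1. Find a heritable marker that separates enriched cells from those genetically resembling the starting line. Lasting survival in suspension is no substitute, since a pool can keep a trait for months while holding many parental-like cells. Use DNA content if ploidy differs. If there is no natural marker, try barcoding characterized clones.
2. Measure both shares in the batch you implant, because this is the baseline for every lesion.
3. Measure them in each cecal tumor and liver deposit, excluding mouse cells. In invasion-selected MDA-MB-231, the parental-like minority produces almost all tumors. A colon pool could do likewise, and tumor weight would not show it.
4. If the enriched cells are depleted and their own ability matters, try purifying them, retesting suspension survival, and implanting them alone. My own suspicion is that such cells are simply weak tumor formers, but disappearing from a mixture does not show how they would fare separately.
5. Record each lesion under the populations recovered from it. Record any untyped lesion as arising from the pool, with the responsible cells unknown.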